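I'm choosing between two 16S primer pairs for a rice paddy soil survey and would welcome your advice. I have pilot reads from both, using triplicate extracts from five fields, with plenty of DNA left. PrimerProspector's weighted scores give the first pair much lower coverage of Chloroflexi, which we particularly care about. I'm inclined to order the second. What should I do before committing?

Keep both for now. Reads reflect competition among templates, so the first pair could even overstate Chloroflexi despite its predicted gap. Use your leftover DNA for qPCR of Chloroflexi, the other major groups, and total bacteria. Convert group copies to fractions of the total, then divide each read fraction by its qPCR fraction. Favor the pair with ratios nearest one, judging highs and lows against your triplicates' spread. Rescore with simple mismatch totals too, since limited evidence suggests they can follow sequencing better. Because qPCR is also imperfect, check consequential conflicts with a mock community.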